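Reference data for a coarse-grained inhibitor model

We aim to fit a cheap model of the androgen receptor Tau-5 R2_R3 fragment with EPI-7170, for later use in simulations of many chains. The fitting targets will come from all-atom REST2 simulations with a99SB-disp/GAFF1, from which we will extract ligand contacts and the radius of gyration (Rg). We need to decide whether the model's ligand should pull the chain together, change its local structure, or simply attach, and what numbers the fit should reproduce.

The choice of ligand-free reference matters most, because any error in it will be fitted as a ligand effect. In this system, unbound frames are about 1 Å more expanded than a separate apo simulation, enough to explain all the apparent compaction. Fitting to bound-minus-unbound Rg would build that offset into every chain. Fitting size alone would also miss the compact helical population, which can rise by about 20 percentage points at constant mean Rg.

1. We will simulate the fragment with and without ligand under one protocol: 16 replicas spanning solute temperatures of 300–500 K, 4.0–5.0 μs per replica, a 7.5 nm box and 20 mM NaCl.

2. We will analyze the 300 K replicas, counting a frame as bound when any protein and ligand heavy atoms are within 6.0 Å.

3. We will tabulate bound, unbound and apo Rg, with errors from averaging over increasingly long blocks. If unbound and apo differ beyond error, we will report both. Slow sampling is one possible cause and would affect the apo value too, so we will try longer runs or independent repeats before adopting any size change as a target.

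4. For every frame we will compute Sα = Σ(1 − x⁸)/(1 − x¹²) across six-residue windows, where x is the Cα RMSD from an ideal helix divided by 1.0 Å.

5. We will histogram Rg and Sα jointly and convert the bound and apo distributions to free energies with F = −kT ln P.

6. We will initially define compact helical frames by Sα > 6.0 and Rg < 1.3 nm, adjust these limits to the apo surface, and apply them identically to both ensembles. We will calculate the population difference with blocking errors at several Sα cutoffs.

We expect more compact helix with little change in mean size. We will therefore fit the protein parameters to the apo surface, then fit the ligand parameters to the bound surface, using the compact helical gain as their main target.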